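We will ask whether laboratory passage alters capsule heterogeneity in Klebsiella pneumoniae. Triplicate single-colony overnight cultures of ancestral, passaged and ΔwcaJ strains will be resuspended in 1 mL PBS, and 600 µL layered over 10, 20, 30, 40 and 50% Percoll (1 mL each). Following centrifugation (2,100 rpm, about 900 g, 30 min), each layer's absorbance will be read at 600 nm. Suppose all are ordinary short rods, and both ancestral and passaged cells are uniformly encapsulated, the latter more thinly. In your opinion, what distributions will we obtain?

I expect capsule to lower buoyant density, because it is mostly water and largely excludes Percoll particles. These steps span roughly 1.02 to 1.07 g/mL, while a bare cell is near 1.10. Thicker capsules should therefore stop higher, and bare cells should eventually pass through every layer.

I wonder whether the same spin treats the strains equally, since they have different distances to travel and 900 g is modest. For a cell about 1 µm across with a density excess of 0.05 g/mL, Stokes' law gives roughly 3 to 4 cm in 30 minutes, comparable to the column height in a 15 mL tube. Cells also slow as they approach their own density. Some trailing is therefore likely, especially for the deeper bands, and it won't cancel between strains. Still, travel would have to be several times slower to leave everything together near the top. With all strains being short rods, there are no chains or filaments to upset the order. A longer spin would show whether any shoulder is just lagging cells.

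The readings also have different backgrounds, because Percoll scatters light and changes the refractive index around the cells. A single PBS blank would leave a small false signal increasing down the tube. Against a band from a dense overnight culture, that should be minor, and blanks from a cell-free gradient would remove the background.

I expect one main peak per strain: ancestral cells in the upper, lighter layers, passaged cells shifted to denser layers, and ΔwcaJ in the 50% layer and pellet, which should be resuspended and counted. The exact layers depend on capsule thickness. A band at an interface may be shared between two adjacent fractions, so I would read this pattern as less capsule after passage, with no evidence of distinct subpopulations.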